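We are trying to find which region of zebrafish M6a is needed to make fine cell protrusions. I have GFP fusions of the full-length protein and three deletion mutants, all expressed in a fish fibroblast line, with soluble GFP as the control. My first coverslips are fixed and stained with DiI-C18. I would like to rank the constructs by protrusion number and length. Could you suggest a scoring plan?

Base the ranking on each protein's own tag. Induced tubules can be just 100–200 nm wide, and DiI may fill them poorly, making your most active constructs resemble inactive ones. Phalloidin also misses their actin-poor ends.

1. Replace soluble GFP, since thin tubules hold little cytoplasm. Use a GFP-tagged membrane protein that reaches the surface without inducing tubules, and trace GFP in every group.

2. Test fixation before collecting more coverslips. Paraformaldehyde can shorten protrusions or remove about half, although losses for M6a are unknown. Compare tag-channel counts and lengths live and fixed for every construct, including the control. If either declines, use fast, gentle live imaging throughout.

3. If you need a shared stain, use NBD-C6-sphingomyelin, which fills tubules more completely. It overlaps GFP, so all constructs will need red tags. Fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent.

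4. Validate any stain, because the evidence on these dyes is qualitative and rests on one protein. Trace the same cells independently in both channels, especially their longest tubules. Detection is stain count divided by tag count. Coverage is stained length divided by tagged length for matched tubules. If either falls below one by more than your repeat-tracing error, change labels or optimize and revalidate. More dye may not help. These ratios cannot reveal fixation losses, which affect both channels.

5. Preset a length threshold, such as 5 µm, and start with about 30 cells per construct. Keep all lengths in case a mutant makes shorter protrusions, and tally detached fragments separately.

Fix before any immunostaining, since antibodies against the protein can rapidly collapse live tubules. Even fixed tubules may tremble, so scan quickly and compare repeated frames. Avoid calling them filopodia, because many may be retraction fibers.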